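An electrophysiologist would naturally expect a glowing neuron in a G42 reporter mouse to fire rapidly, since that is how the labelled cells behave in neocortex. In piriform cortex, however, the same reporter lights up a slower population. Anyone who carries the expectation across regions overestimates the firing rate.

A microbiologist may likewise take Staphylococcus aureus recovered from a mouse to be the strain administered, because seven standard typing genes match. Yet purchased mice can harbour residents that match too, making failed colonisation look successful. In both cases, a correctly read label covers a population that its user never considered.

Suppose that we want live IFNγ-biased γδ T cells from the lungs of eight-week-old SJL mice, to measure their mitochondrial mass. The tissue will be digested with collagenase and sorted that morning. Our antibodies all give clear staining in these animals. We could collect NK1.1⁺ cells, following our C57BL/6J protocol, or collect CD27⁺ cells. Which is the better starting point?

Here too a label is leaving the setting that gave it meaning. The new strain corresponds to the new brain region, and clear NK1.1 staining, like the seven-gene match, cannot tell us what else carries the label. If IL-17-biased cells do, their mitochondria will be attributed to IFNγ producers.

There is a specific reason for doubt. NK1.1 favours CD27⁺, IFNγ-biased cells in C57BL/6J, but CD27⁻, IL-17-biased cells, notably lung Vγ6⁺ cells, in FVB/n. In FVB/n, one should sort on CD27 without requiring NK1.1. The reversal is unexplained, so for SJL it remains only a suspicion.

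Start with CD27, which is useful in both characterised strains, and run a pilot. Plot NK1.1 against CD27 in SJL lung beside C57BL/6J controls. Stimulate retained and rejected fractions for three hours with PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A. Adopt the gate only if the retained cells are enriched for IFNγ.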